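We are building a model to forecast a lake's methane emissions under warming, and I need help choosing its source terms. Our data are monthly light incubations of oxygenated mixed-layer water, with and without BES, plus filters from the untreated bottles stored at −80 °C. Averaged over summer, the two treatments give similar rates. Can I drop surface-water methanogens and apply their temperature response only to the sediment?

Each BES rate arises from normal production, less inhibited methanogenesis, plus whatever production BES itself provokes. In oxygenated surface water, that addition can be large and variable, so your similar averages could mask active methanogens. Deleting them could then assign the wrong temperature response to part of your flux. Assay the frozen filters for mcrA genes and transcripts, month by month. Drop the term only if they are absent at adequate detection limits. If mcrA is expressed, keep the term and forecast across a wide range of methanogen shares, because these incubations provide no upper bound.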